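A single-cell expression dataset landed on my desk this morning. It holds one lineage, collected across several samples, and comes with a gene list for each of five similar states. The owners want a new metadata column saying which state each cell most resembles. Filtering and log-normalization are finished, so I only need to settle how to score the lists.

Comparing scores requires a shared zero. Binned controls, as in `score_genes`, fit highly expressed markers badly, so one list could win through its offset alone. I'll start with Adjusted Neighborhood Scoring.

That means pooling samples, sorting genes by mean, and omitting markers within the 50 highest. Each remaining marker gets as controls the 100 consecutive genes, skipping its own signature, whose average comes closest to its mean. Each cell takes the state with the greatest average marker-minus-control difference. If one state still dominates every cluster, I'll recheck the matching.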